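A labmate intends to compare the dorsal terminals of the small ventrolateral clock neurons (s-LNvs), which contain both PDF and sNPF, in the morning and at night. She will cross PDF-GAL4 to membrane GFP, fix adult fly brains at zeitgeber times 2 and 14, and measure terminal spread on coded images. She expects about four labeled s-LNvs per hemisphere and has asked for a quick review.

Her expectation is sound. Cell numbers become a worry when someone reads an sNPF peptide map as the pattern of sNPF-GAL4, since at least one such line rarely marks these neurons. Her driver is PDF-GAL4, which labels them reliably, and their sNPF content has no bearing on that. It also labels the large ventrolateral neurons, but the dorsal terminals she will measure come from the small ones.

She needs no additional driver pilot. She should set up the cross, keep staining and imaging settings the same at both times, and proceed.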